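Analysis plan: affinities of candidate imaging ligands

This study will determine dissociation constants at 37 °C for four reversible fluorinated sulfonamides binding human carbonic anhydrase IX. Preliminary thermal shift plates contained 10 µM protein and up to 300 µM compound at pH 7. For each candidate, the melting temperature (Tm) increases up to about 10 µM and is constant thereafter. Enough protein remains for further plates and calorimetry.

The primary estimate will be anchored at 1:1 stoichiometry. Equilibrium models require Tm to rise beyond saturation, and a plateau may reflect slow dissociation. Because the Kd inferred at a given Tm scales with free ligand, including the plateau could overstate it by an order of magnitude.

1. We will measure active protein carefully, since the anchor depends on it, and sample densely from 5 to 20 µM, retaining higher doses to show the shape.

2. Curves that flatten at one equivalent will be fitted through the ligand-free Tm (T₀) and first saturated point. Later points will only be plotted. Curves that keep rising will be fitted whole. Plateaus starting much later will prompt solubility checks, and covalent ligands will be excluded.

3. We will use these equations in kelvin and molar units:

   Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))]

   Ku(T) = exp(−ΔGu/RT)

   ΔGu = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]

   Kd(T) = Kd(Tr) exp[(ΔHb/R)(1/T − 1/Tr)]

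   Lt and Pt denote total ligand and protein, and Tr is 310.15 K. Unfolding enthalpy ΔHu, unfolding heat capacity change ΔCp and binding enthalpy ΔHb will be fixed.

4. We will repeat the titrations at pH 5 to weaken binding, using unfolding parameters determined there.

5. Both estimates will be converted using the pKa values of the sulfonamide (pKs) and zinc-bound water (pKz):

   Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

   Intrinsic constants differing by more than about twofold, the assay's uncertainty, will be labeled unconfirmed.

6. Titration calorimetry near pH 10, where binding should be nanomolar, will provide an independent intrinsic value. Neutral-pH isotherms would be too steep.

The report will state that anchoring rests on narrow evidence, that its kinetic explanation is untested, and that agreement across pH establishes consistency rather than accuracy.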